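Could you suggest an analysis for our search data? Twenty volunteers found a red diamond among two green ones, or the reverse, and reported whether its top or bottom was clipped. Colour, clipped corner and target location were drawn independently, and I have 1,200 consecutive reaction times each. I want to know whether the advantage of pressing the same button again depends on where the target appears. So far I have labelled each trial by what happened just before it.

Look further back, because priming can seem confined to one position at lag one yet appear elsewhere from older responses. Evidence for this is limited, so estimate it yourself.

Model response repetition by position at lags 1–8 together, adjusting for colour. Claim strict specificity only if different-position intervals exclude a meaningful benefit both at lag one and over prespecified older lags.

Then sum past response matches (±0.5), weighted by λ^(lag−1), with retention λ fitted between zero and one. Compare AIC for three spatial weightings: equal everywhere, same position only, and exp(−distance/σ), with σ fitted.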